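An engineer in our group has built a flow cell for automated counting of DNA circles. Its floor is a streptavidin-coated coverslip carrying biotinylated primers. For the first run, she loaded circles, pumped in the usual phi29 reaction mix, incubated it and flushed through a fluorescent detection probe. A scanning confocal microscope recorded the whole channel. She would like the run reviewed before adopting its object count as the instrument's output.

Rolling circle products that grow on streptavidin glass in ordinary buffer spread into dim, uneven shapes, often with several bright points apiece. Enclosing the glass in a channel does not change this, and confocal optics cannot make those shapes compact. The present output can therefore both omit molecules and count them more than once.

The main revision is to pump in a mix containing 15% PEG 4000, along with 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. She should fill slowly because it is viscous, seal the ports and allow two hours at 37 °C. Each tethered circle should produce about one bright, rounded object. That form survives flushing, so later solutions need no PEG. Compaction oligonucleotides are a weak replacement.

Her coverslip may have a different optimum, which she can find by comparing counts, brightness and roundness at 0, 10, 15 and 20%. Finally, she should measure loaded and unbound circles by digital PCR across the ligation junction. The channel's object count should approach their difference.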